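Why might two unrelated genes seem to rise and fall together? In RNA sequencing, we divide each count by a factor reflecting the sample's total reads. If neither gene grows in proportion to that total, both inherit a trend from the division. A denominator can write its own behaviour into our results.

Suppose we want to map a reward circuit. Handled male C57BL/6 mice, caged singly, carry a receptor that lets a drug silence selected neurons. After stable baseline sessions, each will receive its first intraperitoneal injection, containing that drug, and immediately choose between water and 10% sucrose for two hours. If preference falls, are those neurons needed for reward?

Again we are dividing by a total that need not track its component, so the total alone could supply the finding. Read sucrose for the gene, and all fluid drunk for the reads. Even saline, injected into an unaccustomed mouse, can increase water drinking while sparing sucrose intake. We might credit the neurons with the work of the needle.

So we must make the injection familiar first. Record several uninjected sessions, then inject vehicle before testing every day, with no rest days, until water intake returns to its original range. Allow about two weeks altogether. Then silence the neurons alongside a vehicle group, and check that sucrose drinking itself falls before claiming reduced reward.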